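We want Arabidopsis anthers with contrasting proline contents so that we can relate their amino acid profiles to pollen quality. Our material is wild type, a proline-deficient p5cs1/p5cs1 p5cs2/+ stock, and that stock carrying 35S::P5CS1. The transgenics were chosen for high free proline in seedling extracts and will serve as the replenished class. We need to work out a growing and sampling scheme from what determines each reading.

Water the plants meant to be replenished with 100 mM NaCl, or 5.84 g per liter, twice a week from the start of flowering through the last harvest. The reason follows from where floral proline comes from.

A reading reflects native synthesis, transgene-driven synthesis and net import, less consumption. Seedling assays establish the transgene's contribution only in seedlings. Around flowering, that contribution can vanish, apparently through silencing. Your replenished class would then be a second deficient class, and rejecting affected lines could remove it altogether. Mild salt can bring floral proline back to roughly the unstressed wild-type level. The remaining steps follow from that intervention.

1. Salt also induces native P5CS1, so grow all three genotypes with and without it. Estimate the transgene's contribution as proline in salted transgenics minus proline in salted untransformed mutants.
2. Assay at least three inflorescence samples per group. Require a clearly positive difference and a transgenic level near unstressed wild type before calling anything replenished.
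3. Whole flowers average over many tissues, so measure stage 9–10 anthers and, ideally, pollen separately. Collect only flowers that developed during treatment.
4. Salt can injure pollen, so inspect the salted wild type and reduce the dose if its grains become abnormal. Use a promoter-GUS reporter to check that the sites of promoter activity have not moved.
5. Assess quality by both grain shape and p5cs2 transmission through wild-type pistils. Transmission should be near zero without rescue and about half with full rescue.
6. Floral proline may never reach the grains. Include pollen-specific expression as a positive control, and a tapetum driver for claims about surrounding tissues.

The regime rests on one group's work, its mechanism is unknown, and it may not be optimal, so let your own assays decide. You can omit it if floral expression and proline stay high on plain water.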